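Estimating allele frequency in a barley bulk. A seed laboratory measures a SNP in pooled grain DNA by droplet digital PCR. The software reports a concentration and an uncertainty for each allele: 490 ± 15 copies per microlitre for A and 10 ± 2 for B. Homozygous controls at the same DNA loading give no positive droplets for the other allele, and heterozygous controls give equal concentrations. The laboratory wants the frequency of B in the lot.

An analyst who hurried to subtract the uncertainties here would understate the rare allele by nearly a fifth, discarding real copies.

Such subtraction has a place when an instrument assigns signal to alleles that are absent, as often happens with iPLEX peak areas. Homozygotes then scatter toward heterozygotes, and taking each area's uncertainty away before forming the proportion can tighten them. Pools in that setting also need calibration against all three genotype means, because the homozygotes may lie far from 0 and 1.

The barley controls show that this cause is missing. Homozygotes produce no droplets for the opposite allele, so they already read exactly 0 and 1. Heterozygotes read 0.5, and a three-point calibration would simply return its input. The reported uncertainties describe counting precision and do not indicate a background to remove.

Use the ordinary ratio of concentrations, B/(A + B). Here it is 10/(490 + 10), giving a B frequency of 0.02. Carry the uncertainties into an interval around that estimate, and continue to include all three control genotypes on later plates.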